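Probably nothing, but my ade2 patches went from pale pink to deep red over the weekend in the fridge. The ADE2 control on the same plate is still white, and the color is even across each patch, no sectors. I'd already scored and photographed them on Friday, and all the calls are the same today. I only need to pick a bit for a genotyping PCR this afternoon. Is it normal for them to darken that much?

Yes, that's completely normal. Once ade2 cells run short of adenine they accumulate the precursor of the red pigment, and the color keeps developing in the cold even though growth has nearly stopped. People often put plates in the fridge for a few days on purpose to make red and white easier to score. With even color, a white ADE2 control and unchanged calls, Friday's results stand.

Go ahead and pick for your PCR as usual, since neither the pigment nor a weekend at 4°C should bother it. Take just a pinhead from the edge of the patch, where the cells are youngest, because too much material is a common reason for colony PCR to fail.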